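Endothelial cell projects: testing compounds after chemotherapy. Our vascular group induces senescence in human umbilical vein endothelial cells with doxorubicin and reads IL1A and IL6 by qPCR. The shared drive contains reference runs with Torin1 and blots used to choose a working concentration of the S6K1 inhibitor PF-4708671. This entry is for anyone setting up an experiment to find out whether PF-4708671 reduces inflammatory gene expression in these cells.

1. Take the expected effect only from measurements of these transcripts with this compound. If there are none, use 20% as a planning assumption and allow for no detectable change. The Torin1 runs are a poor guide because mTOR inhibition also affects targets such as 4EBP1.

2. Do not raise that expectation because the blot looks convincing. In RAS-senescent fibroblasts, loss of either S6K1 or S6K2 reduces cytokines with phospho-S6 nearly intact, whereas LY2584702 suppresses phospho-S6 with little effect on IL1A or IL1B. This knowledge rests on a single compound and cell model, so our system could behave differently.

3. Run a pilot, dividing each independent induction between vehicle and compound. This gives a first look at our own response and supplies s, the standard deviation of the paired ΔCt differences.

4. Express the expected fractional reduction r as δ = −log2(1 − r), because the noise is measured in cycles. For 20%, δ is 0.32.

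5. Prepare about 9.5(s/δ)² + 3 pairs, which gives 80% power at two-sided α = 0.025 for each gene. Unpaired cultures require about 19(σ/δ)² + 2 per group, where σ is the within-group standard deviation. At σ = 0.5, that is about 48 for a 20% reduction but seven for 50%, which is why step 1 matters most. If the number is unaffordable, design the work to exclude a large effect with a confidence interval.

6. Include combined S6K1/2 knockdown and Torin1, starting at 25 nM, to show that the transcripts can fall. Renew compounds every two days to maintain exposure.

7. Verify reduced phospho-S6, preserved phospho-4EBP1 and continued arrest under PF-4708671. These checks guard against inactive compound, broader mTOR inhibition and escape from senescence.

8. Accept a small response when the controls pass, but limit the conclusion to the compound, because S6K itself may still be required.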